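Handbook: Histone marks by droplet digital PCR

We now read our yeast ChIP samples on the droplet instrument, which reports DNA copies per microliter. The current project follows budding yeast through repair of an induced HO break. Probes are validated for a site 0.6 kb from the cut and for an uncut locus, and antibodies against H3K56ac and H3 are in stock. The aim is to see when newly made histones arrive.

1. Grow cultures with and without 25 mM nicotinamide, present from before reassembly onward. Sirtuins appear to erase deposited H3K56ac quickly despite checkpoint activation, and precise droplet counting cannot recover an erased mark.
2. Harvest frequently as repair product appears, because even the protected signal fades.
3. Divide H3K56ac IP/input by H3 IP/input at each locus to correct for histone occupancy, and compare with uncut starting values.
4. Look for a brief, break-specific rise with inhibitor, expecting roughly flat values without it. Supporting evidence is narrow, so establish the timing in your strain.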